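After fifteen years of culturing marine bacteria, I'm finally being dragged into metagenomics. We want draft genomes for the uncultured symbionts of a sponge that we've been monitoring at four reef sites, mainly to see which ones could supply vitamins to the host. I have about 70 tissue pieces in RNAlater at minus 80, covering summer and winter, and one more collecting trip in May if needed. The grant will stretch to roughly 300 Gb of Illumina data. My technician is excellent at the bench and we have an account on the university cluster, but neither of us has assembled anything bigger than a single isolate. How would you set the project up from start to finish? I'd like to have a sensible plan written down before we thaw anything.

I'd sequence about 24 sponges, three per site per season, at 10 Gb each (2 x 150 bp), since abundance differences help separate genomes. Spreading the budget over all 70 could leave rarer symbionts' coverage too sparse and noisy to bin well. That penalty varies, so check by binning subsampled reads before adding sponges. Pilot four first, because host DNA could swallow your budget.

Extract from subsamples with PowerSoil Pro, including a blank. If host reads dominate, collect fresh tissue in May and enrich bacteria by filtration and differential centrifugation.

Trim with fastp, assemble individually with metaSPAdes (or by site with MEGAHIT if coverage is thin), and map all samples to each assembly, keeping their coverages separate. Run MetaBAT2, SemiBin2 and CONCOCT, then DAS Tool. The nf-core/mag pipeline automates much of this.

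Dereplicate at 95% identity, keep genomes over 70% complete and under 5% contaminated by CheckM2, and classify with GTDB-Tk. Score vitamin pathways with KofamScan, remembering that missing genes may be assembly gaps.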